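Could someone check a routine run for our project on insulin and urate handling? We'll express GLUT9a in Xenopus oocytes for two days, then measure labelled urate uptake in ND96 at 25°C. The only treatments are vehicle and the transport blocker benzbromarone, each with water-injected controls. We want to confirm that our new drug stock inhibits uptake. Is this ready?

Testing a transporter's modulation in standard saline can mislead when the effect has to travel through the host's signalling, because the saline may keep that response small. Insulin is the relevant example. Acting through the oocyte's receptor, it can seem to do nothing to GLUT9a in ND96, whose 2 mM K⁺ probably dampens the pathway.

Your run has no hormone signal to lose, though. Benzbromarone inhibits the transporter directly, and GLUT9a takes up urate in ND96 without any stimulation, so there is activity to block. Go ahead in your normal buffer, subtract the matching water-injected counts, and compare drug with vehicle.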